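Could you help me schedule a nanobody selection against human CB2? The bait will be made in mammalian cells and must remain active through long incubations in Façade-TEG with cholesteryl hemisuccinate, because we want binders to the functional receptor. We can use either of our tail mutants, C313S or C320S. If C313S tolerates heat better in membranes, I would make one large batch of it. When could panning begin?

First compare both baits purified in your panning detergent. C313S removes the palmitoylated cysteine and, despite looking normal in membranes, is markedly unstable there, so you could end up selecting against inactive receptor. C320S trails in membranes but approaches wild type after purification.

A practical test is to incubate small preparations of both, plus wild type, at 42 °C with 10 μM CP-55,940. Collect aliquots on ice and calculate the percentage of initial G protein activation left. Scale up the longer-lived mutant, and begin panning once that batch is ready.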